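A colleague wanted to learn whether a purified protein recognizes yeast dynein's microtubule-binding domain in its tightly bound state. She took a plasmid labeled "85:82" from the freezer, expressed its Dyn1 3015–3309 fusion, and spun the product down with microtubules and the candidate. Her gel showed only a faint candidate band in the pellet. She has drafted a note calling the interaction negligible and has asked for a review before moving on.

The fragment starts at residue 3015, whereas the 85:82 fusion starts at 3019. Those four residues change the alignment of the stalk helices, so her protein behaves as the weak 89:82 register despite its label. It occupies microtubules less fully and can recruit less partner even at equal occupancy. Adding more of it therefore cannot settle her question. She should proceed as follows.

1. Rebuild the construct around the globular domain, Dyn1 3097–3220. In the established mouse seryl-tRNA synthetase (SRS) fusion vector, substitute an insert encoding 23 residues of SRS's outgoing helix, the domain, and 29 residues of its return helix, without flexible linkers. The SalI and HindIII sites and an N-terminal GFP are tolerated.
2. If the candidate might contact the stalk, use 3019–3309 with K3077C and A3250C instead. Form the disulfide and keep conditions non-reducing, since full strong binding requires the cross-link.
3. Express at 16 °C and purify at pH 8.0 to allow concentrated stocks.
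4. Measure affinity with polymerized tubulin T in excess, fitting fraction bound = Bmax × T/(Kd + T). Expect a graft Kd near 1 µM and roughly ninefold weaker binding from her original protein. That ratio is loosely established, so she should run both.
5. Spin the candidate with microtubules alone. If it binds through tubulin's tails, remove them with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, and confirm that this binding disappears. Dynein will still bind.
6. Hold the candidate constant, titrate each fusion, and plot recruited candidate against microtubule-bound fusion. Include a kinesin motor domain on SRS to exclude scaffold binding. This readout comes from microscopy and needs validating for pelleting.
7. Confirm any preference with the whole motor domain, comparing no nucleotide with ATP plus vanadate, because the graft's conformation is inferred from affinity.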